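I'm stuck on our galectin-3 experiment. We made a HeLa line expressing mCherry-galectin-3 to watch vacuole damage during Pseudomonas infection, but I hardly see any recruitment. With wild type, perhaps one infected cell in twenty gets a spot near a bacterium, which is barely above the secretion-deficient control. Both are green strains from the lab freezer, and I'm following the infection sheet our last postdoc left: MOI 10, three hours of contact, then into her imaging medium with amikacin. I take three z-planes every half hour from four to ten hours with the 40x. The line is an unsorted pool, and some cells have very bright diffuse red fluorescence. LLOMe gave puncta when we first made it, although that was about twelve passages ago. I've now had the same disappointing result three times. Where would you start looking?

I'd start with the reporter cells. Bright diffuse mCherry can easily hide the little galectin-3 recruited to one damaged vacuole, and an unsorted pool can drift over twelve passages. Before another infection, give them 1 mM LLOMe for 30 to 60 minutes and image with your usual settings, alongside an early vial if you have one. If only the dimmer cells show clear puncta, sort for low to moderate expression. If hardly any respond, thaw or remake the line. LLOMe causes extensive damage, so passing this test doesn't guarantee you'll see a single vacuole.

Next I'd suspect timing and sampling. After three hours of contact, many escape events may precede your first frame, and bacteria can move away from the labeled remnant. Three planes also miss much of a cell, especially once it rounds. Try a few fields from about one hour after infection, every three to five minutes, with full stacks at 0.5 µm steps and a 60x or 63x objective. Keep illumination low and red unsaturated, and count new puncta even if the bacterium subsequently leaves.

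Then find out exactly what the green strains and imaging medium are. With constitutive GFP, dead adherent bacteria can stay green, so many of your "infected" cells may contain none. An antibody stain without permeabilization will reveal that. Inducible GFP needs its inducer and won't show early events if that arrives with the amikacin, while a secretion reporter shows only part of the population. If her medium contains arabinose to induce GFP, that induction may also reduce type III secretion and keep more wild type in vacuoles. In that case, compare cytosolic spread with wild type carrying a type III secretion reporter instead, and if induction lowers it, keep inducible GFP only for the secretion-deficient control. Check the parent too, because ExoU strains such as PA14 tend to kill cells quickly, whereas an ExoS strain such as PAO1 suits this assay.

As a fallback, infect parental HeLa cells, fix at two, three, four and six hours, and stain endogenous galectin-3 alongside inside/outside labeling. Clear recruitment there points to your reporter or live imaging. If it remains rare while wild type visibly spreads through the cytosol, galectin-3 may mark escape poorly here, and a digitonin accessibility assay would measure it more directly.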